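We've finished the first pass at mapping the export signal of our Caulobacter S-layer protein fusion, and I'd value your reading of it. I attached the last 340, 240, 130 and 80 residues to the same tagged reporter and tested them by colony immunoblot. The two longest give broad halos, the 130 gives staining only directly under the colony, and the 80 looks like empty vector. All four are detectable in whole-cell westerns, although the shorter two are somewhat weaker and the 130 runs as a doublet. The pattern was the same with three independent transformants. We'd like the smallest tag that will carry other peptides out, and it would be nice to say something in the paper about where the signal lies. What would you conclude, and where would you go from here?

The last 240 residues are sufficient for export of this reporter, and that is the tag I'd use for now. A broad halo seems to need something between 130 and 240 residues from the end, but that could reflect stability or spacing. Type I signals like RsaA's are C-terminal, so the shorter pieces may still contain the recognition element.

The 130 and 80 are both unresolved, since colony blots may miss export that is detectable in liquid culture, and both are less abundant. For the 130, staining under the colony could mean weak export, surface retention or lysis, and the doublet suggests proteolysis.

I'd next blot matched cell and concentrated medium fractions from all four, with a cytoplasmic marker, and compare the percentage exported. Correct for concentration, since a mere trace of an abundant fusion doesn't establish export. Look for aggregates before spinning, because secreted RsaA fusions often clump and can pellet with the cells. If both short tags export poorly, try roughly 210, 180 and 155 residues. Either way, test the 240 lacking its last 20. A transporter mutant would confirm the route. Test the shortest efficient tag with several unrelated peptides before calling it general.

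For the paper, if the fractions agree, you could write: "The C-terminal 240 residues are sufficient for reporter secretion, whereas truncation to 130 residues markedly reduces extracellular accumulation."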